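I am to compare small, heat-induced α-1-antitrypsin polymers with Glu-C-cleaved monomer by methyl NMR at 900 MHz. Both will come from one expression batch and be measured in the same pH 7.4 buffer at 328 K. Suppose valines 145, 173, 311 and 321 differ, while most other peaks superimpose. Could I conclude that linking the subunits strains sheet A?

Temperature-dependent shifts would be most people's first thought, but both spectra will be taken at 328 K.

The inference rests on an enzymatically made model being a faithful zero. If its manufacture changes it locally, whatever is measured from that zero inherits an apparent change in the same place.

My supposedly unstrained monomer is cut at P5–P4, and lacks four residues of the inserted strand. This moves methyls around the foot of sheet A by up to 0.3 ppm, and those valines report on it. I would be describing the digest and calling it strain. Neither high thermal stability nor a similar crystal structure would exclude that.

I need the reference cleaved at P1–P1′ by chymotrypsin, despite heavy losses as covalent complex. I will digest overnight at 37 °C with a 1.5-fold molar excess of antitrypsin, quench, purify by anion exchange and record under the polymer's conditions. If the valines now superimpose, as I expect, their shifts came from strand length.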